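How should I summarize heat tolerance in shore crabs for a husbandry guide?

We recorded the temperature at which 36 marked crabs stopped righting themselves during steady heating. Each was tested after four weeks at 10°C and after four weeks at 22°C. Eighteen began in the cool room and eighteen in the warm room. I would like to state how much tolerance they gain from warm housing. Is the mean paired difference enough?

A quick paired mean could understate the gain. Crabs that were housed and tested warm may still have extra tolerance at their cool test, while cool housing may leave no matching trace on the warm test. Splitting the starting rooms evenly would then halve the error without removing it.

Killifish can keep roughly 1°C of extra tolerance after a month of cold. Whether crabs do is uncertain, so check yours:

1. Fit `limit ~ temperature * order + log(mass) + sex + (1 | crab)`.
2. Compare the two orders at 10°C, then at 22°C, with confidence intervals. A single overall order effect would dilute a gap present at only one temperature.
3. If warm starters are higher only at 10°C, calculate the gain from each crab's first test, comparing the two rooms. If the orders agree closely at both temperatures, keep the paired mean.

For future batches, start everyone cool and keep constant-temperature controls to detect drift. Alternatively, try six to eight weeks after cooling, using spare crabs to confirm that tolerance has levelled off.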